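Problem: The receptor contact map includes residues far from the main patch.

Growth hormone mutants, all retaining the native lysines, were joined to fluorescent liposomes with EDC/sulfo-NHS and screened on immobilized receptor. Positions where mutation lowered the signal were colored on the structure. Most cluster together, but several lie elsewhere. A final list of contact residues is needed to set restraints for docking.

Action: Verify every hit before using it as a restraint. Even with lysines unchanged, substitutions can silence an active protein's conjugate, probably by altering how much couples and which way it faces. Give parent and mutants an identical terminal Avi-tag away from the binding surface, biotinylate with BirA, and remove free biotin. Rescreen at equal molar loading on one batch of streptavidin liposomes, staying at or below the titration peak. Drop positions whose signal returns to the parent's level. Confirm the remainder by SPR or BLI with uncoupled protein.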